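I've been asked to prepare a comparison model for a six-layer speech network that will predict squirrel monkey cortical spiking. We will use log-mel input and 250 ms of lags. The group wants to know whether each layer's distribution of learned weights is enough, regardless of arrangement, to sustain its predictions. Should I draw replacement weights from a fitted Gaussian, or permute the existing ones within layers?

Permuting makes me pause, because wrecking a model can leave it worse off than never training it. Learned weights are typically large, and reassigning them probably saturates units, discarding stimulus information. If I were measuring the benefit of training, that loss would inflate it. I'd need default initialization, with early layers checked against a linear fit to their input.

But the error arises only when the permuted model is taken to represent an untrained one. Our question concerns the learned distribution itself. If those values predict poorly in random order, through saturation or anything else, then they aren't sufficient, and we have our answer. A Gaussian would keep only their mean and variance, whereas permutation keeps every value. I'll permute within layers and compare with the intact network.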